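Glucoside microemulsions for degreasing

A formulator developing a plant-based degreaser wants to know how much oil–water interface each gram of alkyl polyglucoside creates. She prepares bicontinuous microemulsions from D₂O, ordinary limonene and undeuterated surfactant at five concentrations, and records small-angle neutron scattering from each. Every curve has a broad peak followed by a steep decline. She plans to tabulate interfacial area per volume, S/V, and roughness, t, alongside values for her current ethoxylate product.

The customary fit, I = Kq⁻⁴exp(−q²t²), describes a single blurred boundary. Hydrated glucoside headgroups probably form a separate layer whose extra scattering counteracts the damping. Even an excellent fit can then give too small a roughness and too large an area, making the glucoside look more efficient than it is. This explanation remains untested, and contrast variation is the way to examine it.

First obtain the period d from a Teubner–Strey fit of the peak. Subtract an independently determined background, fit K and t, and plot q⁴exp(q²t²)I against q. The curve should level off beyond the peak.

Next compute S/V = πφ(1−φ)K/Q, where Q = ∫q²I dq and φ is oil volume divided by oil-plus-water volume. Bicontinuous geometry requires (d/2)(S/V)/[φ(1−φ)] to be about 6–7, so a higher value suggests an inflated area.

If the curve levels off, tabulate both quantities as apparent, without claiming a sharper interface than the ethoxylate's. If a shoulder persists under reasonable changes in background and t, withhold both and compare the formulations by d.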